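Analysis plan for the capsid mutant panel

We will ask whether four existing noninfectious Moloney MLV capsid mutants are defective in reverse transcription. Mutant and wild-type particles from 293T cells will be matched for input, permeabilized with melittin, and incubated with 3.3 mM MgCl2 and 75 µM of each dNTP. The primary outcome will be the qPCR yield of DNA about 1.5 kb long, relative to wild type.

These products arise when cores copy their packaged RNA, which in this buffer proceeds efficiently only with millimolar ribonucleotides present. Given just IP6 and dNTPs, even wild type would appear defective. All reactions will therefore contain 6.7 mM ATP and 60 µM IP6. GTP, UTP and higher IP6 will not be accepted as replacements, since they preserve cores without restoring full synthesis. After subtracting controls lacking dNTPs, we will call a mutant defective only if its yield is reproducibly below that of a clearly active wild type.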